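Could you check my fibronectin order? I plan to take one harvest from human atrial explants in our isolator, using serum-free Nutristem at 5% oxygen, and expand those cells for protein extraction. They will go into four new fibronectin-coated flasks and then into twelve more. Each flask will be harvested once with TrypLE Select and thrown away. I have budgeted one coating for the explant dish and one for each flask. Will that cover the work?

Yes, that covers it. Extra fibronectin is needed when serum-free atrial explants in an isolator have to produce more outgrowth in a dish that has already been harvested. There the second yield falls severely, probably because the enzyme takes the coating off with the cells. Treating that dish with 10 µg/mL fibronectin in saline for 30 minutes after collection gives a robust second harvest.

Your plan uses each vessel once. The explant dish supplies only the first harvest, which is normal, and every later passage starts in a newly coated flask. No cell will need to attach to a surface that has been through a harvest.

Coat the explant dish as usual, grow the outgrowth and collect it. Count the viable cells and seed the four coated flasks. When they are ready, lift the cells, discard those flasks and seed the twelve new ones. Harvest these for protein and discard them too.

Order enough for seventeen coatings, one for the dish and sixteen for the flasks, and proceed as planned.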